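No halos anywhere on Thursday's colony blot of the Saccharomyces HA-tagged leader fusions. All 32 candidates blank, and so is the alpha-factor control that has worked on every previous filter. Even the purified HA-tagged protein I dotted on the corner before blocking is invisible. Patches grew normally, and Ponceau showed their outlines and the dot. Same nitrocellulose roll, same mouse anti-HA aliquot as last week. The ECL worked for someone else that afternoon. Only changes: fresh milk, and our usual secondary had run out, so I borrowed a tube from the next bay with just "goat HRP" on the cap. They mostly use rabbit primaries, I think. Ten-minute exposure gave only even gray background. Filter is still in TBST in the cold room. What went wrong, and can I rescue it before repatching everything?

The borrowed secondary is almost certainly goat anti-rabbit, which won't detect your mouse anti-HA, and the filter is very likely rescuable. The purified dot stained with Ponceau but gave no signal, so the failure is in detection and says nothing about your leaders.

- Get a clearly labeled anti-mouse HRP and wash the filter three times for 5 minutes in TBST. There's no need to strip it.
- Reblock for 30 minutes in 5% milk. The primary is probably still bound, but another hour in anti-HA at your usual dilution is cheap insurance.
- Wash, then add the new secondary for an hour at room temperature, typically at 1:5,000. Keep azide out, since it inhibits HRP.
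- Wash three times for 10 minutes and develop, starting with short exposures.

While it blocks, spot 1 µL of mouse anti-HA onto each of two nitrocellulose scraps, dry, block, and probe one with each secondary. If only the new one lights up, the borrowed tube was wrong or dead. If neither does, remake the milk and TBST in case azide got in.

Once the purified dot and alpha-factor control both appear, you can score the candidates. Colony blots can miss secretion even when the controls work, so before rejecting weak or negative ones, I'd grow them in liquid and blot concentrated medium beside the cell pellet, judging the share released. If only the dot returns, repeat the lift. Patching a backup plate today would save you waiting for growth.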